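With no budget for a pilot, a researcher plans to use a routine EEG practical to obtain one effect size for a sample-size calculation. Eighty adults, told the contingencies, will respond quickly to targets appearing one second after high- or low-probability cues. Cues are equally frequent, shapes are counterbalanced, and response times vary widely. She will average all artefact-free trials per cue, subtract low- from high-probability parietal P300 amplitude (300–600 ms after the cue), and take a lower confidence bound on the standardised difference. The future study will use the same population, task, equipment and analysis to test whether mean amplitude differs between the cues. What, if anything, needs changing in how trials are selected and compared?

The widely varying response times are the first thing to consider, because people will probably respond faster after the high-probability cue, and movement-related activity can distort a P300 comparison. Here, though, the window closes 600 ms after the cue and the target arrives at 1,000 ms. Neither the target nor the response to it falls within the measurement. Matching or trimming trials by response time would select on something that happens afterwards and is itself influenced by the cue, so it could remove part of the effect she wants to estimate.

Could amplitude be measured better for one cue than the other? The cues are equally frequent, so neither is an oddball and both start with the same number of trials. Counterbalancing deals with shape. Artefact rejection might leave somewhat unequal counts, but that changes the precision of a fixed-window mean without inflating it as it would a peak measure. Keeping trials regardless of whether a target follows also avoids building an imbalance into the averages.

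Anticipation could differ between cues, and a slow preparatory negativity may begin before 600 ms. That would matter if she wanted to attribute the difference solely to the process generating the P300. Her future test asks only whether mean amplitude differs, however, and any such contribution belongs to that quantity in both datasets.

That leaves whether the effect size will transfer. The population, task, equipment and analysis are the same, so the practical should reflect both the difference and the noise that the future study will encounter. Eighty participants give a standard error of roughly 0.11 to 0.13 for a small to moderately large standardised paired difference, and her lower bound allows for that uncertainty. With one contrast chosen in advance, there is no inflation from picking the best result.

Nothing needs changing in how trials are selected or compared. She should average all artefact-free trials per cue and use the lower bound as planned.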